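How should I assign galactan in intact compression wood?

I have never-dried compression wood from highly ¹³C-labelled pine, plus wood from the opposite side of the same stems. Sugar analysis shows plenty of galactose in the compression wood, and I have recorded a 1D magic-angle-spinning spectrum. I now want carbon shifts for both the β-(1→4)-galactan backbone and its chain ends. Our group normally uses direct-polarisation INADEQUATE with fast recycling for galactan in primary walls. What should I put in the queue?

Record a cross-polarisation proton-driven spin diffusion (CP-PDSD) spectrum of each wood with 30 ms mixing, then subtract slices at the galactose C4 shifts.

Your usual experiment favours mobile chains. In compression wood, galactan is relatively immobile and disordered even if never dried, so its lines are broad and overlap cellulose. INADEQUATE gives only fragments of the assignment, even with CP, and humidifying is unlikely to help. Spin diffusion lets you read the whole residue from C4, its most distinctive carbon.

1. Acquire the 2D ¹³C–¹³C spectrum with a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Room temperature, 600 MHz and 12 kHz spinning are suitable. Keep mixing at 30 ms so that transfer stays mostly within one residue, since 400 ms brings in neighbouring polymers.
2. Run the opposite wood identically as your galactan-poor reference.
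3. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.
4. Extract slices from both at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose.
5. At each position, calculate compression slice − k × opposite slice. Start with the k that matches cellulose C4 at 89 ppm, then vary it and keep only peaks whose positions hold.
6. Look for a full galactose pattern in each difference. The backbone should show C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm. Broad lines are normal.

Confirm enrichment by running sugar analysis on spare opposite wood too. That wood contains some galactan and differs in other polymers, so don't quantify from the differences.

This approach rests on severe compression wood from young plants of one pine species. If yours differs, first compare 1D CP with direct polarisation at 2 s and 20 s delays. Sharp galactan signals favoured at 2 s would justify your usual experiment.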